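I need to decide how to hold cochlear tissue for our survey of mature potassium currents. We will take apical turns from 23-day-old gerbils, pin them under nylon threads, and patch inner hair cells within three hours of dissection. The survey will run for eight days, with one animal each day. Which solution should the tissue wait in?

Keeping cells outside the body makes me ask whether they will miss an input that maintains their maturity. Millimolar calcium does cut resting transducer current in these cells. In culture they remain recordable for eight days, but lose BK by about day 5 and regain the immature rectifier I_K1, which is why 40 µM calcium is useful there.

That regression takes days, however, and none of my tissue will be more than three hours old. This is the acute preparation against which cultures are judged, and it has nanoamperes of BK current.

I'll use our standard extracellular solution with 1.3 mM calcium, for both holding and recording. Then I'll measure BK as usual, near −25 mV and 0.7–1 ms after stepping from −84 mV.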